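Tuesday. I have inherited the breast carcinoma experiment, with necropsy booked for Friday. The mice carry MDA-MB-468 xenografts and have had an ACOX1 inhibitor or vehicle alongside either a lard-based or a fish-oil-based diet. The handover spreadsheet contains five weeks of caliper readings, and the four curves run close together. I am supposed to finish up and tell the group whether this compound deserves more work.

Would these curves move if the cancer cells were dying? Possibly not. In the fish-oil animals, blocking ACOX1 might leave equally large lumps containing liquid, necrosis and maybe extra stroma. The balance would probably fool me too. That possibility rests on little evidence, so I need to look inside.

I will record viable burden as my deciding measure today, noting that I chose it after seeing the curves. On Friday I will weigh each tumor before and after bisecting and draining it. I need three evenly spaced full cross-sections stained for pan-keratin, vimentin and nuclei, plus neighboring H&E.

Above all, I must score whole scans, blinded and with locked thresholds. If I skip ragged regions, I may skip the response. Only keratin-positive cells with intact nuclei count, excluding skin and necrotic zones. Their area over total tissue area, without tears or cavities, times drained weight gives each mouse's burden.

After hand-checking every arm, I will compare drug with vehicle per diet and test the interaction on log burden. My recommendation waits until then.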